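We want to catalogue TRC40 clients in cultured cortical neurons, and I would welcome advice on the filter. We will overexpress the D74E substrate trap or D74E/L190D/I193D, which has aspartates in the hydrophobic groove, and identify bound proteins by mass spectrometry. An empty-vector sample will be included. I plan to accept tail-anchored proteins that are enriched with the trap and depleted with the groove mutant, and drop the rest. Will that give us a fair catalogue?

Your filter risks dropping real partners. Those aspartates reduce binding of most clients, but golgin-84 stays, and CASP and giantin increase. Golgin-84 nevertheless falls substantially with lysines at the same positions. Its transmembrane histidine could be drawn to the aspartates, or the lysines could indirectly upset a contact with its coiled coil. CASP binds well to both mutants.

Add D74E/L190K/I193K, and hold on to every protein that survives the aspartates above background. Don't shortlist by histidine, which may tell you little about your neuronal candidates. Blot the survivors in parallel pull-downs with empty vector, D74E and both groove mutants, from neuronal cytosol prepared without detergent or crosslinker. Normalize each signal to recovered TRC40, and confirm that Stx5 drops with the aspartates.

Proteins retained above background by both mutants belong in a separate list, as partners that possibly bind outside the groove. Enter those that fall with either mutant in the main catalogue as groove-sensitive.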